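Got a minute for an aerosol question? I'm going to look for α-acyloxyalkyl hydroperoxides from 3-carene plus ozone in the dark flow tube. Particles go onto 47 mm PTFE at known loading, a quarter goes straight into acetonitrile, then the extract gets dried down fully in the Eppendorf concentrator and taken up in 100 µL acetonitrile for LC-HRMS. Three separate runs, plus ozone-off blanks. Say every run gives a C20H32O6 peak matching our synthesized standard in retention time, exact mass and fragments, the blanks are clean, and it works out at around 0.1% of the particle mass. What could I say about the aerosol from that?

Filter extraction followed by evaporation was developed for stable, involatile analytes, and it assumes that they neither escape nor react as the extract concentrates. A C20H32O6 hydroperoxide easily meets the volatility requirement. Its chemical stability is less assured, so creation and destruction both need considering.

Creation would undermine the identification, and ozone-off blanks cannot exclude it because they lack the oxidation products. However, these compounds form when a stabilised Criegee intermediate adds to a carboxylic acid, here plausibly the C10H16O3 intermediate and caronic acid. Those intermediates are far too short-lived to reach the concentrator, and no ozone is present there to make more. Drying can encourage peroxides to add to aldehydes, but that gives peroxyhemiacetal-type adducts with different connectivity. To mislead, such an isomer would have to match the standard in both retention and fragmentation, which is unlikely.

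Destruction is more plausible. These hydroperoxides decompose in water and other protic solvents, especially with base or heat. Prompt extraction into acetonitrile and unheated evaporation are comparatively gentle, although some loss on the filter or in the residue may occur. That would lower the result without generating a false peak. Even 50% recovery would only change 0.1% to 0.2%, and recovery would have to be around a tenth to bring the true share to 1%. Spiking the standard onto a second loaded quarter and comparing with a spike added just before injection would measure the workup loss.

The results would support saying that dark 3-carene ozonolysis under these conditions reproducibly yields aerosol containing this α-acyloxyalkyl hydroperoxide, consistent with Criegee addition to an acid. It is a minor constituent, measured at about 0.1% of particle mass, uncorrected for recovery and more likely low than high if calibration accounts for matrix effects. That figure applies to this compound, and does not give the total for its class or its abundance in ambient air.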